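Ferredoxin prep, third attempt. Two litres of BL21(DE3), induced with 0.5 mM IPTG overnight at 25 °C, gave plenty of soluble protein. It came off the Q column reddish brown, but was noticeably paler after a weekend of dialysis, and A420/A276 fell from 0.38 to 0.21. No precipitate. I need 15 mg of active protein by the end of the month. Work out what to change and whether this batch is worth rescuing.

Your ferredoxin most likely lost its iron-sulfur cluster during dialysis, leaving soluble apoprotein. The ratio suggests that a little over half of the original holoprotein remains, so I'd rescue it while starting a fresh culture.

There are three causes worth considering, likeliest first.

1. The cluster decayed during long exposure to air, especially if the buffer was acidic or low in salt. Replace dialysis with a desalting column into cold, degassed 50 mM Tris pH 8 with 150 mM NaCl, and freeze aliquots that day.
2. An additive attacked it. Leave out EDTA, and avoid prolonged exposure to DTT in air.
3. Expression outran cluster assembly, which would lower the starting ratio but wouldn't explain the fading. Use 0.1 mM IPTG at 18 to 20 °C, with 0.1 mM ferric ammonium citrate and 0.5 mM cysteine.

First, compare total A420 before and after dialysis, correcting for volume. A fall confirms cluster loss, whereas extra UV absorbance could be oxidised DTT. Holding aliquots overnight in the old and new buffers will show whether the buffer is responsible.

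For the rescue, assuming a plant-type [2Fe-2S] ferredoxin, try a few milligrams first. Under anaerobic conditions, reduce 50 to 100 µM protein with 5 mM DTT at pH 8 for 30 minutes. Slowly add five equivalents each of ferrous ammonium sulfate and fresh sodium sulfide, leave for two hours, then spin and desalt. A black precipitate means you added too much or too quickly.

Follow with a shallow salt gradient on Q, which usually separates holoprotein from apoprotein. If you can't work anaerobically, this step alone should recover the surviving material. Pool by ratio, aiming for your protein's published value, often around 0.45 to 0.6.

Count your 15 mg using A420 and roughly 9.7 mM⁻¹ cm⁻¹, since protein assays include apoprotein, and confirm activity by cytochrome c reduction with FNR and NADPH. Growing four litres this week gives you some margin if the rescue disappoints.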